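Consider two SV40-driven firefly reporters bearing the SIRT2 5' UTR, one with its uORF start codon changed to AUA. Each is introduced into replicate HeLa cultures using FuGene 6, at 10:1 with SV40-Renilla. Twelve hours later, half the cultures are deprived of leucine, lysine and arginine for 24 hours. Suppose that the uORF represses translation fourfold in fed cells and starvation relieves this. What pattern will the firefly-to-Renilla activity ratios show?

I start with the fed cells, where the intact uORF diverts ribosomes from firefly. AUA initiates poorly, so the mutation should remove most of that repression and leave starvation little to relieve.

Could transcript abundance distort this? A translated uORF can promote nonsense-mediated decay, and starvation can inhibit that decay. However, the constructs share a promoter and differ by one base, and Renilla also uses SV40, so general transcriptional changes should largely cancel. Erasing the predicted response would require a roughly fourfold selective loss of wild-type mRNA during starvation, whereas relief of decay would reinforce it. Reporter mRNA measurements would help apportion an observed effect, but I see no reason to change the prediction.

I also wonder whether enzyme made before starvation could hide the response. Firefly turns over within roughly a few hours in cells, so little from the first twelve hours should survive another twenty-four. Starvation will reduce overall synthesis, and different firefly and Renilla lifetimes may shift the ratios, but that shift applies to both constructs.

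Setting the fed wild-type ratio to 1, I therefore expect about 4 for the fed AUA mutant. Starvation should raise the wild type towards 4 while the mutant stays near 4, even though raw counts may fall. Any shared shift could move both starved values, so the firmest prediction is that the mutant-to-wild-type gap narrows from fourfold towards one, closing entirely if relief is complete.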